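A dish of malaria parasites can yield no disrupted mutants even when the targeted gene is dispensable. A faulty construct fails again in every repeat. Where few genes are truly needed, calling each failure "essential" can produce a list made up mostly of technical accidents.

I also read about genotyping single nuclei from amplified transcripts. Accepting every well-supported molecule can put mutants in lineages that should have none, possibly through chimeras and barcode errors. The advice is to keep strict and permissive calls apart. In both cases, a large ordinary population leaks into a small interesting category.

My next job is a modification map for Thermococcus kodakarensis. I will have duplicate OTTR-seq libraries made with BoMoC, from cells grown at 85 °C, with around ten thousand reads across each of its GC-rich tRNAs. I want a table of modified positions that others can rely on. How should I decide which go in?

I too am picking exceptions from an ordinary majority with an imperfect readout. Unmodified positions are my dispensable genes, and a site that always copies badly is my faulty construct. It will recur in both libraries, as well supported as those spurious mutants, and my map will claim too much.

Neither example tells me where the errors lie. That is a fact about this protocol: apparently unmodified G and C often exceed 5%, and at my depth can pass even a base-specific test. A uniform 5% would therefore be lenient.

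I'll set precursor reads aside, take each base's 75th-percentile rate as background, and test sites against it with Benjamini–Hochberg adjustment. High confidence will need an adjusted p below 0.05 and, as starting values, a rate above 10% at G or C, or above 5% at A or U. Weaker significant sites will include some real partial modifications, so I'll list them separately as moderate-confidence.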